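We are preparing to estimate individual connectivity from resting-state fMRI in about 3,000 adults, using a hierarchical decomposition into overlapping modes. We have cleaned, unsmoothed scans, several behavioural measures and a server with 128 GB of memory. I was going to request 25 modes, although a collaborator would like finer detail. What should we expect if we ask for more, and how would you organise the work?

Going to 100–150 modes can make temporal connectivity far more similar across people and, on thinner evidence, sparser. Coarse modes merge distinct signals, so the gain may come from losing spurious edges, but stronger shrinkage toward the group prior could also explain it. I would therefore run both scales and judge them by prediction. The settings and selection rule below are workable defaults rather than proven improvements.

1. Smooth to 5 mm FWHM and fit 25 and 150 modes with stochastic PROFUMO. The classic version can eliminate all but about 40. Budget four to nine days on 10 cores and 90–100 GB for the larger fit.
2. Count non-empty, non-artefactual modes at group and subject level, because the stochastic version does not guarantee survival. Treat subject-to-group map similarity below about 0.1 as noise and above 0.99 as reversion to the prior.
3. If few extras survive, keep the smaller fit or revisit the inputs. More subjects, modest smoothing, uniform smoothness across cortex and subcortex, and avoiding subject-level SVD reduction may help.
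4. Pair the maps across fits. Retain matched and added modes, including the edges between them.
5. Calculate partial correlations with a Tikhonov parameter of 0.01, then apply Fisher's transformation, z = artanh(r).
6. Using identical cross-validation folds, predict a behavioural measure excluded from your main analysis from each set of edges.
7. If any conclusion rests on consistency, regress both sets of maps onto split halves of held-out subjects' data without the connectivity prior. Compare consistency and identification of individuals, for all edges and for matched modes alone. Disregard consistency if the gain disappears or identification worsens.

Carry forward the fit that predicts best, even if the other makes your participants look more alike.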